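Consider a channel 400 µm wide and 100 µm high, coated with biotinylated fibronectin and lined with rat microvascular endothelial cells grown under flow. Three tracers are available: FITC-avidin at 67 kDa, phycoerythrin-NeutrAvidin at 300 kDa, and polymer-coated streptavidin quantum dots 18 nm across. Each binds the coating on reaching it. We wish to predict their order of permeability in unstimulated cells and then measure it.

Begin by asking where each tracer crosses. Both proteins use junctions, so the smaller should be faster. The dots appear to travel through cell bodies, where junctional sieving does not apply and far more surface is available. Predict dots first, at roughly four times avidin, and the large protein last. Placing the dots last on size would underestimate them more than tenfold.

For the measurement, verify in bare channels that fluorescence is proportional to concentration and that binding sites are plentiful. Perfuse 0.1 µM tracer in 1% albumin and note the luminal intensity, I₀. Every two minutes for twenty minutes, rinse briefly and record the bound intensity, I, from the same segment. Then P = (dI/dt)(V/A)/I₀, with both intensities representing amounts. For width a and height b, V/A = ab/[2(a+b)], which here is 0.004 cm.

The prediction rests on limited evidence and may fail for other coatings or intact vessels. Test it by looking for diffuse dot deposits across cell bodies. Because dots trapped inside cells would look alike, their permeability remains apparent until cell removal confirms capture.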